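Why would a sugar-binding protein fail to respond to its sugar? I've been reading that maltose-binding protein made in mammalian cells can emerge from purification already clamped shut, probably on something from the host. Anyone who calls the sugar-free sample "open" measures the wrong state.

Cell-free translation has a similar trap. A mixture assembled without nucleoside diphosphate kinase still has that enzyme's activity, because it contaminates other ingredients, notably a chaperone. In each case, the preparation seems to have quietly provided what the experimenter meant to withhold, or its equivalent.

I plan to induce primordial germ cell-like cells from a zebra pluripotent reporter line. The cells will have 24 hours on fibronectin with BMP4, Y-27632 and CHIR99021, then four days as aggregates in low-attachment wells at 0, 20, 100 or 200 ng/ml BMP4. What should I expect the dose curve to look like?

My lowest point also comes after a step that supplies the test substance, so it could sit high, with little room for a response above it. Preinduction would be my host cell or contaminated chaperone, though I have no evidence that BMP4 itself lingers. If I assumed an empty baseline, I could mistake successful induction for a leaky reporter.

Those cases suggest a plateau at worst. White rhinoceros adds something that I couldn't have deduced: after preinduction with BMP4 and a WNT agonist, the curve can slope downward from zero. That comes from a single line, so in zebra I can only suspect it. I'll treat BMP4-free aggregates as a possible best condition, never as the negative control, and replicate them like every other dose. Gates will come from undifferentiated and reporter-free cells. If zero gives the best percentage and yield, and its sorted cells express SOX17, TFAP2C and NANOS3, it becomes my recipe.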